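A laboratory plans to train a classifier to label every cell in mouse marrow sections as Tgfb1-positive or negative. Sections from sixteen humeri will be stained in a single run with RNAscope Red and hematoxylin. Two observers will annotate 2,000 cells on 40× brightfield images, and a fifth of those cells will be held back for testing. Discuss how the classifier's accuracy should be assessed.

Model answer: Variation between staining batches commonly troubles classifiers, but these sections will all share one run.

The deeper weakness is that the method and its reference both depend on seeing a faint mark through a heavy background. Whatever that background conceals is concealed from both. They can agree closely while making the same mistakes, and adding observers won't expose those mistakes.

In marrow, dark, tightly packed nuclei obscure Tgfb1 dots in cells with little cytoplasm, whereas megakaryocytes remain conspicuous. The annotators will probably label many expressing cells negative. The classifier will learn those labels, perform well on the held-back set, and report expression as more restricted than it is.

Accuracy should instead be judged against fluorescence images of the same slides, since the red precipitate is visible through a TRITC/Cy3 filter without further staining. Each annotated field should be imaged both ways and overlaid, with cell boundaries taken from brightfield and dots from fluorescence. A reasonable, though unvalidated, threshold is one passed by fewer than 1% of cells on an identically imaged dapB negative control. A positive probe should confirm RNA preservation.

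For each cell class, the laboratory should divide the number positive only in fluorescence by the total positive in fluorescence. If this missed fraction is appreciable, both the training labels and the classifier's input should include the fluorescence channel before any of its negative calls are accepted.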